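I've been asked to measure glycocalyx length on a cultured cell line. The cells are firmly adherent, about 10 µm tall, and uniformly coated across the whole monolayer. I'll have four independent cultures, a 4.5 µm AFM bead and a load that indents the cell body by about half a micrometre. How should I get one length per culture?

The obvious fear is feeling the dish through the cells, but an indentation of a twentieth of their height makes that a small effect.

Combining many fits does mean assuming that one structure holds throughout. If it fails in places, the free parameters cover for it and contaminate the average. That is the trouble with excised endothelium, where bare patches come back as short brushes on stiff cells. With an artery I would sort the curves, state the covered fraction, and keep lengths only from covered sites.

But the probe has to land on uncoated surface for that to happen, and these cells are uniformly coated. The layer I'm assuming is really there, so the ordinary analysis applies. I'll record random grids, fit the cell body near maximum load, and fit the brush model to each curve. Then I'll average the lengths logarithmically within each culture and report the spread across the four.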